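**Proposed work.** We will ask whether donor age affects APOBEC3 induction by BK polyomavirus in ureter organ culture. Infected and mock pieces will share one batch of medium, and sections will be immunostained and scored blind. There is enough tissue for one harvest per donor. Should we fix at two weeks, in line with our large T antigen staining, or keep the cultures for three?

**Colleague's comments.** Every donor gets one chance to respond, possibly on a date chosen for a faster marker. Such a cutoff puts the slow in the same category as the incapable. Stressed bacteria pose this problem on agar: some strains keep producing colonies for days, probably because injured cells restart late, so an overnight count understates their survival.

At two weeks, you would likewise record responsive donors as negative. Both age groups might sit near zero, hiding a real difference, or a difference in pace might be reported as one in capacity.

I support three weeks. This epithelium can express large T antigen and VP1 widely on day 14 with hardly any APOBEC3, which becomes evident as infected cells are damaged and extruded. Fix at about day 21, co-label for VP1, and score the virus-negative neighbours of extruding cells separately, since they carry most of the signal. Donors may progress at different rates, so call one unresponsive only if late-stage foci are present and a positive staining control works. Where you find viral proteins with neither extrusion nor APOBEC3, record the harvest as probably premature.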